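Any step that removes one component may also remove others that are weakly held. Take polyvinyl alcohol nanofibres containing peptides for cells to grip. Washing out the curing acid with water drains away the peptides as well. The fibres survive, so you might blame useless peptides when cells fail to hold on. A first soak in strong alkali prevents the loss, by an unknown mechanism.

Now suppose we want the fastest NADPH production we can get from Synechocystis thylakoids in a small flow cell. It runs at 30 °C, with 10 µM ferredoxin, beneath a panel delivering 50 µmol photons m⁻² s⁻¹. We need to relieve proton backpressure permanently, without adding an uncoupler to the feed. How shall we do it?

We must take something off the membrane, namely F1, using EDTA, so ask what else is easily dislodged. F1 corresponds to the unwanted acid, and the phycobilisome antennae to the valuable peptides. Both come away. In this light, weaker harvesting consumes much of what uncoupling earns, and raising the dose leaves you on a misleading plateau, about 35% above the start.

Here we can let the loss happen and reverse it. Strip with 10 mM EDTA for one cold hour, sonicate, and wash twice into 10 mM magnesium chloride. For every 5 µg chlorophyll, supply purified phycobilisomes containing about 18 µg phycocyanin and 9 µg allophycocyanin. After 20 minutes in the dark, pellet the membranes. Expect about double the rate of reconstituted, unstripped controls, close to what those controls reach with 5 µM FCCP.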